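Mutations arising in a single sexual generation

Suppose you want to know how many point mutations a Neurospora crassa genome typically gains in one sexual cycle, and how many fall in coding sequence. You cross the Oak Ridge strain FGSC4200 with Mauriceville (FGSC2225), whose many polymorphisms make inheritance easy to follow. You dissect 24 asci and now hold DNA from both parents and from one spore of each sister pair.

Calculate a separate rate for each parent, and take the typical rate only from genomes shown to perform repeat-induced point mutation (RIP). This process causes most sexual-cycle mutations, but Mauriceville is a natural mutant of rid, a gene central to it. Expect about five mutations per cycle in its genome, against well over a hundred in a proficient one. RIP acts before the nuclei fuse, and a proficient partner does not appear to rescue Mauriceville. The progeny still show abundant RIP from the other parent, so a pooled average looks convincing at roughly half the proficient rate.

1. Check both rid sequences, and test any parent of unknown competence in a pilot cross.
2. Sequence the parents and all four meiotic products per ascus. Count each 2:2 mutation once, assigning it to a parent by flanking polymorphisms. Report 3:1 mutations separately.
3. Divide the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the remainder. Divide each class's count by the fraction of simulated mutations recovered there.
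4. Sum each parent's corrected counts and divide by the number of asci, here 24. Average the parents only if both are proficient. Otherwise, report the proficient rate unhalved and the deficient rate separately.
5. Inspect each parent's signature. Active RIP puts nearly nine in ten mutations in duplicates, and about nine in ten of those are C-to-T or G-to-A, mostly clustered on one strand. A scattered handful suggests deficiency.
6. Count coding mutations directly, since scaling by the coding fraction overestimates them roughly tenfold.

Evidence on Mauriceville is limited and its defect may be partial, so use step 5 to verify it. Proficient strains also vary widely, and you need several crosses before calling a rate typical.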